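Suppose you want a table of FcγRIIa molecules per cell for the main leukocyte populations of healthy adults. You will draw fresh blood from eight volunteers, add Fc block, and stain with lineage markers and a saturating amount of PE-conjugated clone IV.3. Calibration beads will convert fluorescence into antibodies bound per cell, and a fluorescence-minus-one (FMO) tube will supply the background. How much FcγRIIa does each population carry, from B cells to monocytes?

A hasty table could credit B cells with FcγRIIa that is really FcγRIIb. At saturation, IV.3 binds FcγRIIb on healthy blood B cells, so other populations bearing that receptor may also be overcounted, by amounts that are not established. The FMO tube contains no IV.3 and cannot correct this.

Cover FcγRIIb first. After Fc block on ice, add the unlabeled anti-FcγRIIb antibody 2B6 N297Q at 10 µg/mL for about 15 minutes. Then add IV.3 for about 20 minutes without washing. The timings and the omitted wash are starting points. Keep IV.3 saturating, since dilution undercounts FcγRIIa. This treatment efficiently suppresses the B-cell staining while leaving FcγRIIa-rich monocytes as bright as before.

Laboratories differ in what they find, so run duplicate tubes with IV.3 alone, 2B6 followed by IV.3, and the FMO. If blocked B cells remain above FMO, titrate 2B6 and look for other background. If classical monocytes dim markedly, check the blocker's dose and specificity. Otherwise, build the table from the blocked tubes.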